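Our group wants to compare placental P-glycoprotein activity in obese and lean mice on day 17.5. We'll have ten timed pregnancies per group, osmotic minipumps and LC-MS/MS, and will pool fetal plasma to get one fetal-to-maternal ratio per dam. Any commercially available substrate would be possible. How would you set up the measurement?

Treating littermates as independent is the usual concern, but one ratio per dam avoids it.

The open choice of substrate matters more, because being transported doesn't guarantee meeting the transporter in an intact tissue. Molecules that can circumvent it will report little difference even when its activity changes greatly.

In your mice, P-glycoprotein is sandwiched between two syncytial layers connected by gap junctions. Narrow, poorly permeable substrates probably travel through these, so digoxin, although excellent in brain, could hide a real effect of obesity.

Choose paclitaxel, which is lipophilic and, at 1.6 nm, wider than the roughly 1.4 nm pore. That size rule is provisional, so validate any substitute. Infuse around 3 µg/h subcutaneously for 48 hours, check for a plateau, and aim to quantify 0.2 ng/mL. Include an inhibitor control if you can. Obesity may alter plasma binding, so run equilibrium dialysis in both groups, then multiply each total ratio by the fetal unbound fraction over the maternal one.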